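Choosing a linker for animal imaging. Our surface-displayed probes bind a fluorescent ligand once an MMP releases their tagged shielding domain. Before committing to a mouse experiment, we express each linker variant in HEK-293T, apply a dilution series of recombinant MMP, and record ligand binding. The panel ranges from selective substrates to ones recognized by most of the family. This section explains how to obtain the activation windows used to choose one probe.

A quick ranking by fold activation may discard the most responsive linkers. HEK-293T supplies MMP-2, -11, -15, -16 and -17, so broadly cleavable probes can be almost fully on at zero added enzyme. Their windows then look falsely narrow. Results elsewhere are inconsistent, which is why step 1 is required.

1. **Compare undigested probes with a 3C-linker control of matching length.** The cells lack 3C, so a quiet control beside an active probe implicates host cleavage. Activity in both calls for a better shield. Keep parental cells if leak is acceptable throughout.

2. **Otherwise, use cells deleted for all five MMPs.** This matters most, because inhibition leaves background that distorts the ranking. If no line is available, electroporate Cas9 with three guides per gene, isolate single cells by sorting, and sequence each target in each clone. Reserve several weeks or more. In another host, select targets by RT-qPCR of the entire MMP family.

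3. **Compare unshielded probe output with the parental line.** Poor production can imitate good shielding. Use knockouts for the readout as well, because cutting can happen there too.

4. **Keep timing uniform.** Transfect at roughly 70% confluence, feed with Opti-MEM at 24 hours, and harvest at 48 hours so that variants are comparable.

5. **Validate before ranking.** Using expression-normalized values, calculate leak = (undigested − mock)/(unshielded − mock). Require agreement with the 3C control and approximately unshielded signal after full digestion. The knockout approach has little validation, so check every variant.

6. **Blot undigested material.** A faster-migrating band lacking the tag exposes prior cleavage. Compare activation windows only among probes that pass.

7. **Label inhibitor-based rankings as preliminary.** When time is short, titrate marimastat starting at transfection, choose the lowest nontoxic concentration where background levels off, and rinse it out right before a brief digest. Shielding will be partial, and GM6001 cannot be assumed to improve it.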